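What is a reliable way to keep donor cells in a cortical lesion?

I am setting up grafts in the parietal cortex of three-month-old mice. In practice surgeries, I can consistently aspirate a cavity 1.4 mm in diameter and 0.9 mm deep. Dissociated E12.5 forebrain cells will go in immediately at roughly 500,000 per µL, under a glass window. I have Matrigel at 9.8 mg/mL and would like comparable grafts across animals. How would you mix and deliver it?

The natural first try is 50% Matrigel or more, since general advice puts a firm gel at 3-4 mg/mL or above. For your preparation, start at 20%, meaning **1 part Matrigel to 4 parts medium**.

Additional Matrigel does not act as insurance here. Even at 1:2 or 1:3, graft size tends to wander between animals, and clefts often separate graft from cortex. A 1:4 mix still sets and generally gives larger, more uniform grafts than 1:3. The walls and tightly packed cells may support a soft gel through which cells spread easily, although that explanation is unproven.

1. Prepare the carrier on ice, such as 10 µL of Matrigel with 40 µL of medium, and use enough to bring the pellet to your target density. Your carrier will contain about 2 mg/mL. Write that down, because the same ratio can behave differently with another lot.
2. Rinse the cavity until it no longer bleeds, which usually takes 5-20 minutes.
3. Dispense π × radius² × depth, which for you is π × 0.7² × 0.9 = 1.39 µL. Expect to top up by about 0.5 µL as the tissue takes up fluid.
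4. Wait 10-30 minutes for gelling, then seal with the coverslip. If it is runny at ten minutes, give it longer.

The carrier this advice is based on also includes VEGF at 20 ng/mL and methylprednisolone, and how much they contribute is unknown.

The evidence is slim and results differ from lab to lab, so run 1:3, 1:4 and 1:5 with your own stock. At around two weeks, look at graft area, spread between mice, border gaps and cell distribution. Also measure vessel density against the other hemisphere, since 1:5 tends to make smaller grafts that may be better supplied. Should a mix set but leave gaps, try a thinner one next. Titrate again for cavities wider than 2 mm, unconfined sites, sparser suspensions, or different cells or scaffolds.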